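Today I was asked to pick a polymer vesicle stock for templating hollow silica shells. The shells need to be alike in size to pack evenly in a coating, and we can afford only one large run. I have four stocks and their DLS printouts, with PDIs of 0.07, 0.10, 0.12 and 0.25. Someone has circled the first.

What catches my eye is that only a few hundredths of PDI separate the leading three. That index overreacts to aggregates and neglects small particles, so the circled stock could be broad or contain spheres, and silica would copy those faults.

I can reasonably screen out 0.25. For the others, I need TEM to check morphology, followed by small-angle X-ray scattering fitted for the radius distribution. I will template from the vesicle-only stock with the lowest standard deviation relative to its mean radius, hoping for around 15%. Until then, I won't call any of them narrow.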